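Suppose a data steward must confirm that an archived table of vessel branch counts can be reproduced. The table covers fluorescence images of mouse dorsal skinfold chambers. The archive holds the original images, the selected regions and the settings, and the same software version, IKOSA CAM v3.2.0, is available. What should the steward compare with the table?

Write each archived count as A = f(I, R), where f is the software with its settings, I is the image and R is the region. In chambers, A can reach about ten times a manual count, which matters when it is read as anatomy. Here the question is only whether A can be regenerated.

Assume that the archive preserves the inputs faithfully. The tool returns identical numbers for identical inputs, so a rerun gives B = f(I, R), and B − A = 0. No manual count enters that equation. Rerun the tool and confirm reproduction when every entry matches.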